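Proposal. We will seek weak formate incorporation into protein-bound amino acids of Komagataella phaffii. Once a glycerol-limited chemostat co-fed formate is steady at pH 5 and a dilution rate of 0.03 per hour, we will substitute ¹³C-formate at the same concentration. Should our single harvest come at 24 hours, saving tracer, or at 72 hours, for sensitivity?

Review. Formate toxicity is the obvious worry, but the culture will already be stable at that dose.

More interesting is the lone endpoint, since a signal can crest and recede unobserved. Resting cells living on formate alone lose free-metabolite label by 72 hours, probably through starvation and dilution by old biomass carbon, and are best harvested near 24. Such a decline needs the inflow of label to falter. Your cells will grow at steady state on continuously supplied glycerol, so incorporation continues while old biomass washes out.

About half the biomass will have been replaced after one day, and nearly nine-tenths after three. As you expect a weak signal, take the single harvest at 72 hours.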